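# Raising membrane tension by hypotonic shock

In adherent, chemoattractant-stimulated HL-60 cells, halving osmolarity from 280 to 140 mOsm leaves polarity intact and tether force not detectably higher. At 70 mOsm, force rises and polarity is lost. Expect roughly half again as much force, or about twice the tension. Adding an equal volume of water and assuming higher tension can therefore overestimate the effect.

Cells may compensate for moderate swelling, but this hasn't been shown. A small or brief rise could instead go undetected, so verify 140 mOsm before using it as an unchanged-tension control. The tension response isn't established for intermediate doses, unstimulated cells or primary neutrophils.

The following is a workable way to measure the change by atomic force microscopy.

1. Coat the cantilever for one hour in 2.5 mg/ml concanavalin A. Keep differentiated cells on fibronectin at 30°C in RPMI with 2% FBS and 10 nM fMLP.
2. Approach at 1 µm/s, make contact at 100 pN for 5–10 seconds, retract 10 µm at 10 µm/s, and hold. The force step at breakage is the tether force. Keep only single tethers that break within 15 seconds.
3. Add a water volume of V(C₀/C − 1), for starting volume V, starting osmolarity C₀ and target C. Going from 280 to 70 mOsm takes three volumes. Keep the fMLP concentration constant.
4. Measure the same cells again after five minutes. Polarity alone does not establish tension.
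5. Convert force F to apparent tension with T = F²/(8π²B), assuming a constant bending rigidity B of 2.7 × 10⁻¹⁹ J.

Compare genotypes before the shock as well as afterward, because different starting tensions can converge at 70 mOsm. This shock also raises Akt S473 phosphorylation, but Rictor knockdown blocks that while tension still rises, so it cannot replace a force measurement.

Dilution changes more than tension, so confirm downstream findings by stretching. A 40% radial stretch on fibronectin-coated PDMS raises tension about as much as 70 mOsm does, and also raises Akt phosphorylation. Use cells plated on pre-stretched PDMS as the control.

Results differ between labs, so check the dose in your own cells.

Measure force before, just after and five minutes after dilution to 140 and 70 mOsm, alongside an isotonic addition. If 140 raises force, use it. If only 70 does, try intermediate doses and take the mildest that works. If neither does, check the assay and try stretch. If you cannot measure force, use 70 and confirm with stretch.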